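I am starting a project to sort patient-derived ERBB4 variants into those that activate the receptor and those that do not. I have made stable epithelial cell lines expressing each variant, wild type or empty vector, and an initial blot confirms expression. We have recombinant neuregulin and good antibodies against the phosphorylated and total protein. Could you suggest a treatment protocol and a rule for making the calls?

The usual first move is to starve the cells of serum overnight and stimulate them with neuregulin for ten minutes. An increase over wild type in that test is useful. Equal bands settle nothing, however, because variants that strongly drive growth can give an ordinary acute response. Their excess phosphorylation may appear only under the lengthy deprivation that reveals their growth advantage, so build your protocol around that.

**Set the conditions first.** For MCF10A, omit EGF for eight days while keeping 10% serum and every other supplement. The evidence behind this period is narrow, and it may not be optimal. For any other line, follow wild type and a known activator such as S303F through a deprivation time course, and pick a point where they clearly diverge.

**Prepare the cultures.** Work at low passage and recheck receptor levels, as antibiotic selection does not guarantee lasting wild-type expression. Seed all lines, always including S303F, thinly in complete medium. Wash them into deprivation medium the next day. From then on, keep one set in 50 ng/mL neuregulin-1β and another without it, changing both at the same times.

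**Measure signalling and growth together.** At the endpoint, blot for phospho-ERBB4, total ERBB4 and a loading control. Divide phospho by total, then by the equivalent wild-type ratio for that treatment, and record total receptor too. Look for support in phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK. Alongside, grow 2,000 cells per well in 96-well plates in those media, and normalise the ratio of endpoint to day 0 viability to wild type.

**Make the calls.** Phosphorylation that repeatedly exceeds wild type earns the label "activating", ideally backed by greater growth. No fixed cutoff exists. If S303F does not separate, you cannot interpret negatives. If it does, retest them in another model, for example Ba/F3 without IL3, because activity frequently depends on the host cell.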